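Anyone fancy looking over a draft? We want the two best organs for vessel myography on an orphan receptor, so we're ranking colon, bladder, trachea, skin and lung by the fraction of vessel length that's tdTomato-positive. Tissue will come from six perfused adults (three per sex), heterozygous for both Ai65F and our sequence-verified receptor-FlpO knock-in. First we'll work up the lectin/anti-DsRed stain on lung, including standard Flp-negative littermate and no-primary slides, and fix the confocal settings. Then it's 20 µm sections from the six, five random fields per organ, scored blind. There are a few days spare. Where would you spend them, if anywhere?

FlpO switches on the reporter, but it also makes that switch permanent and heritable. A vessel will be red if its cells or their ancestors ever expressed enough receptor, and brightness thereafter comes from the reporter's own promoter. Sequence verification doesn't address that. Myography needs receptor in the adult, so an organ whose vascular precursors expressed it briefly could win the ranking and give no response in the bath.

The stop cassette may also allow a little expression without Flp, which anti-DsRed would amplify. The Flp-negative slides test this, but only in lung. Leak and background can vary by tissue, and colon and bladder have thick smooth muscle, while skin has autofluorescent hair. In a 20 µm section, neighbouring signal could be credited to a vessel. Fixed settings and blind scoring would faithfully preserve that bias.

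Lectin can bind epithelium and mucus as well as endothelium, though vessel shape should let a scorer separate them. Perfusion can alter vessel calibre, but the measure is length, and clearing blood removes a source of background. The knock-in might disrupt one receptor copy, yet every organ shares that genotype. I wouldn't spend time on those.

So I see two ways for red vessels to mislead the choice, and I'd give the spare days to them. First, I would stain the other four organs from the Flp-negative littermate already supplying lung, using the fixed settings. If their vessels are blank, scoring goes ahead unchanged. If an organ shows appreciable vascular signal, I would set aside its tdTomato score and judge it by receptor transcript.

Second, I would reserve adjacent sections from the six adults for receptor in situ hybridisation, starting with the two leaders and any organ whose score was set aside, and looking at vessels large enough to mount. If the leaders contain vascular transcript, they go to myography. If either lacks it, its place goes to the next candidate with clear adult expression.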